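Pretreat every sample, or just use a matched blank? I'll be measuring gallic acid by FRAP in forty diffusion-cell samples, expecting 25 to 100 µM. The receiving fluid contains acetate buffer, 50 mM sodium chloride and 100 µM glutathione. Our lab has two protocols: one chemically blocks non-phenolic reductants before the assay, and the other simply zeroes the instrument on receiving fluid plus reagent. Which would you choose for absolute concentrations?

Best answer: A matched blank contains everything except the analyte, so it can only remove what the background does in the analyte's absence. Any signal that needs both of them present survives the subtraction and gets counted as analyte.

Glutathione and gallic acid are such a pair. Your blank will look reassuringly pale, but at 50 µM gallic acid you have two thiols per phenol, enough to roughly double the FRAP reading. Redox cycling may contribute, although that is unproven and a correction of one or two electrons per thiol usually falls short. Your ratio also runs from 4:1 to 1:1, so expect the dilute samples to be inflated most. You would overestimate transport and distort its time course.

Choose pretreatment, and make sure that it deals with the thiol. The agent to use is mercury(II) acetate, at about 2.5 moles per mole of glutathione, which for you is 25 nmol per 100 µL of sample, added before the FRAP reagent. Measure it carefully: below one equivalent masking is incomplete, above 2.5 the solution clouds, and both raise the reading. It is highly toxic, so arrange hazardous-waste collection. Before running all forty, check that it leaves your blank unchanged and that gallic acid in masked receiving fluid reads within about 10% of a glutathione-free standard.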